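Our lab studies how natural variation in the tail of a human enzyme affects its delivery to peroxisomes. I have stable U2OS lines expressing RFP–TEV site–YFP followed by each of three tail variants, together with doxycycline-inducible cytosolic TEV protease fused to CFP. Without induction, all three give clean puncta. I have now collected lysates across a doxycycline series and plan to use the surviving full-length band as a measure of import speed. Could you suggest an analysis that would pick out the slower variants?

Base the analysis on live-cell images. Human peroxisomes also import folded proteins with binding partners, so TEV may travel in on the reporter and cleave it there. Your full-length band would then undercount delivery, and quite different variants could look identical. Protease entry is an inference, so compare blots with images to see whether they disagree in your lines. RFP's location is informative either way, because only cutting before import strands it outside.

1. Choose an induction level leaving measurable RFP in both compartments, allow reporter made before induction to turn over, and compare cells with matched CFP.
2. Collect unsaturated confocal stacks with identical settings, and identify peroxisomes by YFP.
3. Subtract background, then divide mean peroxisomal RFP by mean cytosolic RFP to get B.
4. Estimate v, the peroxisomal fraction of cell volume, from mean organelle volume times number per unit cell volume. Do not borrow a yeast value.
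5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v).

Slower variants have lower f. The absolute values are approximate, but the order holds if the lines share v.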